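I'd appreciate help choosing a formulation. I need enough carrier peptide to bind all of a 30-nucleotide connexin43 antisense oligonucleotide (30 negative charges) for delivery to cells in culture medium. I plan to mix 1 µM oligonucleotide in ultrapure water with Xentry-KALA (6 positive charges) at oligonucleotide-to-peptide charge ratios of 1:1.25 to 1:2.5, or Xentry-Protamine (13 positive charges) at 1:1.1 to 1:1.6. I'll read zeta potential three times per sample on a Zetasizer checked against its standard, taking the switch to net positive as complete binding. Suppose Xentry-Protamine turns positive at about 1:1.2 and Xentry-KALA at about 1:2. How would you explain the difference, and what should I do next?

I start with 30 µM of negative charge. The crossovers then correspond to about 2.8 µM Xentry-Protamine and 10 µM Xentry-KALA, or roughly three versus ten peptides per oligonucleotide.

On pipetting, some peptide may stick to plastic, particularly amphipathic KALA. On mixing, the rest can bind, self-associate or stay free. Protamine's dense arginines should bind efficiently, while KALA's lower net charge makes binding weaker. Explaining the gap requires about 40% of the KALA to contribute nothing, which seems more plausible from incomplete binding and self-association together than from wall losses alone.

In the cuvette, neutral aggregates may settle, and the signal comes from particles that scatter strongly. Free oligonucleotide is almost invisible, so I could see positive particles with some cargo left unbound. In pure water, where attraction is strongest, I expect that remainder to be small beyond the crossover.

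Then I transfer the complexes into medium. Roughly 150 mM salt screens the attraction, dilution favours dissociation, and any serum competes for peptide and degrades released oligonucleotide. Thirteen charges may hold reasonably well, but a six-charge peptide already needing twofold excess in water could release a substantial fraction.

I would attribute the difference mainly to protamine's higher charge density and favour that carrier, but I would not treat either crossover as complete binding in medium. Next I would titrate both from their crossovers to about 1:8 in the actual medium at working concentration, measuring free labelled oligonucleotide by gel shift against a peptide-free control. I would choose the lowest ratio leaving no free band, then check size, uptake and toxicity.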